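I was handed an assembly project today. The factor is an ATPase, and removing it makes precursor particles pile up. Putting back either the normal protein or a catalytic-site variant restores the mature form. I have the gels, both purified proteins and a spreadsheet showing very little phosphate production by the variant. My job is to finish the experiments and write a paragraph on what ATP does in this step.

I should test whether the variant splits a single ATP on the particle before I write that catalysis is dispensable. If each particle needs just one event, an enzyme that cuts ATP and holds the pieces could rescue fully while releasing almost no phosphate. Repeating the spreadsheet's assay would leave me no wiser.

So I'll supply alpha-labelled ATP under single-turnover conditions, denature the whole reaction and measure ADP/(ADP + ATP), subtracting a control of particles without the factor. Denaturing matters because it frees whatever is trapped.

Finding ADP wouldn't prove that splitting is required, though. For that question I need precursors stalled before the step, as anything pulled down through the variant may be finished already. I'll give each protein an hour with buffer, 1 mM ATP or 1 mM AMP-PNP and compare the mature fractions. Stimulation by the analogue would favour binding as the trigger, while failure might only mean poor mimicry.

I'll also blot for factor lingering on finished particles, relative to a core protein. Meanwhile, my paragraph can say only that the variant supports assembly and continued cycling seems unnecessary.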